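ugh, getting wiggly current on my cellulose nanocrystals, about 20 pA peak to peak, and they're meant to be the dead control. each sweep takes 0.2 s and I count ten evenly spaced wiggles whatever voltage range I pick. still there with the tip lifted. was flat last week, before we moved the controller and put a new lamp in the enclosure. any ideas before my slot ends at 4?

That's almost certainly mains pickup: ten cycles in 0.2 s is 50 Hz, and it persists with the tip lifted. Keep it lifted and sweep after each change:

1. Unplug the new lamp at the wall and remove it, cable included, since it can couple noise even when off.
2. Move the controller and power bricks away from the preamp, and separate signal cables from mains leads.
3. Check that the enclosure's ground lead survived the move, and run the AFM electronics from one power strip to reduce ground loops. Leave protective earths connected.

If it's still there and time is short, slow the sweep and average each point over 20 ms, which cancels 50 Hz. Use the same settings for your samples, and save a lifted-tip sweep as your noise floor.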